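**Choosing a prenatal labelling dose**

An electrophysiologist silencing inhibitory neurons with light might assume that brighter is more decisive. Too much suppression, however, can leave the cortex firing in abnormal bursts for good, possibly concealing the very function under test. The sensible setting is the dimmest that clearly works. In general, strengthening an intervention can cost you the preparation.

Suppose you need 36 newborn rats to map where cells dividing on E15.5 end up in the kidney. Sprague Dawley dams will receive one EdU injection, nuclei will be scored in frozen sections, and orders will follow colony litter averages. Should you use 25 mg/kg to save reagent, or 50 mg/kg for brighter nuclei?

The second option buys signal with a heavier exposure, and harm to living tissue tends to grow with both amount and time. Extra EdU is the brighter lamp, and the litter is the preparation at risk. Even one injection above about 25 mg/kg can mean fewer births, probably from damage to proliferating cells, so colony figures may overstate your supply whichever organ you want.

At 10 to 25 mg/kg, litters are little affected and neurons label well, although kidney signal needs checking because continued division dilutes it.

1. Begin at 25 mg/kg with a small batch of dams.
2. Compare live births with colony records, and inspect the kidney labelling.
3. If it is weak, optimise detection first.
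4. If it is strong but litters are small, approach 10 mg/kg before increasing the order.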